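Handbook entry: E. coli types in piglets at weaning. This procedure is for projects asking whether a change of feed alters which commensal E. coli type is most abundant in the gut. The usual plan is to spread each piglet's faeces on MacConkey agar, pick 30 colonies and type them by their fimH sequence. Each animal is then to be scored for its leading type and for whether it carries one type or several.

Check that colonies represent the faeces before scoring any animal. With Campylobacter from chicken gut, dozens of picks can all give a type that supplies only a fifth of the reads obtained directly from the sample. Missed types grow on the same plate, so failure to grow is not the main cause. My own suspicion is that some types simply do better on agar. E. coli on MacConkey may be affected much less, or just as badly.

1. Split about five samples into portions for DNA extraction and plating, so that all methods examine the same material.

2. Bead-beat the first portion and dilute its DNA 1:10 to reduce inhibition. Amplify a variable stretch of fimH in triplicate with a high-fidelity polymerase, then deep-sequence it. These reads estimate composition without culture.

3. Plate the second portion, pick and type the 30 colonies, and save any isolates needed. Harvest all the growth and deep-sequence that too. This sweep shows what grew, although its proportions need not match those in the faeces.

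4. Remove chimeras, sequences with stop codons and variants with ten or fewer reads overall, to avoid counting artefacts as types. Compare libraries at equal depth, since deeper ones reveal more variants.

5. For each abundant type, calculate the chance that n random picks would miss it, (1 − p)^n, where p is its share of direct reads. For 30 picks and a type at 20%, this is about 0.1%. This is the deciding step: if misses are more frequent than the formula allows, picks cannot be used to judge composition.

6. Where identical picks are the only evidence, write "one type detected among 30 colonies". That wording avoids claiming dominance or single-type carriage.

Score the piglets from direct reads, and let picks name the leading type only once this comparison shows agreement.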